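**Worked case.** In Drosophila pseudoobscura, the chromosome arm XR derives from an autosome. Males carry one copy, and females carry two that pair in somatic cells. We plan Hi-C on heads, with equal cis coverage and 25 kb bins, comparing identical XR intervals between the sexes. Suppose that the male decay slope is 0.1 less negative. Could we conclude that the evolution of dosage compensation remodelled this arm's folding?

Repeat content often confounds chromosome comparisons, but here the same sequence is being compared with itself.

What does differ is that the structure is bound to a companion in only one group. A companion is a mechanical constraint as well as a source of signal, and its absence can change a conformation immediately, with no adaptation required.

Male XR has both acquired compensation and lost its companion. Polymer modelling of melanogaster predicts that the second change is enough to flatten contact decay, although subtracting inter-homolog reads would steepen it. The solitary fibre probably bends more freely, favouring mid- and long-range contacts. Whether this holds for XR needs checking, but we risk crediting evolution with an immediate physical effect.

The result would therefore establish only a sex difference in contact decay. Explaining it takes a pairing control in addition to equal coverage. Simulate XR in 10 kb beads, with tethers between homologs at roughly all active, three quarters of Polycomb and half of other beads, unless local estimates exist. Repeat with separated, untethered copies and identical states, allowing them to refold. Fit simulated and measured slopes for each state, starting with 50–375 kb. A shift that includes inactive chromatin is consistent with lost pairing, while an excess in active chromatin is the part to investigate for compensation.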